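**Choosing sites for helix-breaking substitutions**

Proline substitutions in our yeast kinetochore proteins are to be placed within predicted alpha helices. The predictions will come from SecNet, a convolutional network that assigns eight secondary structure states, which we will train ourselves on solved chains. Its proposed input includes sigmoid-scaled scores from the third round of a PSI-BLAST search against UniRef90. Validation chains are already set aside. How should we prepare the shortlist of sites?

1. Save the profiles, or per-position amino acid scores, from rounds 1 and 2, and join them into 40 columns. SecNet gains almost two percentage points over round 3 alone.
2. Leave the log-odds scores untransformed, because a sigmoid costs SecNet about half a point.
3. Train the proposed version too, since findings vary among laboratories. Compare both on the same validation chains, estimating noise with several seeds and paired resampling of chains.
4. Shortlist helix sites using the clear winner, or the cheaper version if they tie.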